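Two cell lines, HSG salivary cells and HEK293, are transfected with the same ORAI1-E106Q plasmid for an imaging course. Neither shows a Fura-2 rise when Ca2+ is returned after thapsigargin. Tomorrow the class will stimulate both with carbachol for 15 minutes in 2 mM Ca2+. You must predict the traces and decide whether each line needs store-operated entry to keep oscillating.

Question 1. Most people would first read the add-backs and predict that both lines will fall silent. Is that sound?

Answer. It is not. Expect HSG oscillations to largely stop, much as in Ca2+-free buffer. HEK293 oscillations may continue, more slowly or in fewer cells. The add-back cannot distinguish these outcomes.

Question 2. Would continued HEK293 spiking mean that the plasmid failed or that ORAI is dispensable?

Answer. It would prove neither. Channels that incorporate the mutant may still conduct a little, and influx invisible to Fura-2 appears sufficient to reload the stores. That influx has been inferred rather than measured, so you must check for its effect.

Question 3. What should the class add to settle the matter?

Answer. Each line needs a zero-entry group in the carbachol experiment, such as untransfected cells in 5 µM Gd3+. Record it beside untreated controls and mutant cells, at a dose that makes most controls oscillate. Then give the mutant cells 5 µM Gd3+ too. Spiking that outlasts the zero-entry group and ends with Gd3+ probably depended on residual entry.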